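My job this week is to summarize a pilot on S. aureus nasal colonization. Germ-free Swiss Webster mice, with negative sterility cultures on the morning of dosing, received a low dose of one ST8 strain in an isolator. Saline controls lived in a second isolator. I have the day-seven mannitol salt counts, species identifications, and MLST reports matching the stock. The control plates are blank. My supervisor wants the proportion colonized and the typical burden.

Most people would count the confirmed S. aureus colonies and credit them to the inoculum. Before doing so, I should ask whether anything else could have produced them.

That reading goes wrong when purchased mice with their own microbiota already carry S. aureus. A resident can share ST8 with the stock and be the only strain recovered, so attribution then takes arrival screening and finer typing, such as spa sequencing. These mice, though, were germ-free and culture negative at dosing. They received one strain inside an isolator, and the blank controls agree with the sterility records. There was no resident to confuse with ours.

I'll use the ordinary calculation. For each animal, CFU per sample equals the colony count times the dilution factor times the total suspension volume divided by the volume plated. I'll report positive mice over inoculated mice, the median and range of burdens among positives, and the detection limit. Further typing is unnecessary. The summary will specify germ-free hosts, since the same dose may behave differently with competing flora.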